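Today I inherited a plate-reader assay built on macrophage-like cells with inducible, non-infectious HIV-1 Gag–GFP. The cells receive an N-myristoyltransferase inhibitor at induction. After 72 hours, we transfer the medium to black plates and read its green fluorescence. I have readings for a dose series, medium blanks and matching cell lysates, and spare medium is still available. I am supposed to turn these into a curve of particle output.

GFP glows whether or not its Gag is in a particle, so this reader has the same weakness as a p24 ELISA. Inhibiting myristoylation can roughly triple supernatant p24 in such cells while particles become undetectable, apparently because unassembled Gag escapes in soluble form. My fluorescence curve could run backward, although that size comes from one engineered line and may not carry over.

I will use doses that reduce clickable myristate labeling while sparing viability. After clearing the medium at 3,000 g for 10 minutes, I will read an aliquot as total Gag–GFP. I will spin the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C and blot equal proportions of the pellets for Gag.

Then I will divide the total, pellet and lysate signals by their matched vehicle values and draw the particle curve from the pellets. A rising total with falling pellets and steady lysates points to blocked assembly with soluble release. Reading the layer above the cushion will let me check that directly.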